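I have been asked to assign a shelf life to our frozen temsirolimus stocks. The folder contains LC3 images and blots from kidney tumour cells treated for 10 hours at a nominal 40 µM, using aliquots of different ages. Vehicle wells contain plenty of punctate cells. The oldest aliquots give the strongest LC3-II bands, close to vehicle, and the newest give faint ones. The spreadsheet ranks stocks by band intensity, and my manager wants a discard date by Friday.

Before I choose a date, I need to know which end of this ranking means active drug. The crowded vehicle wells suggest fast basal autophagy. Inhibiting mTOR in such cells can make autophagosomes disappear faster than they form, so the faint bands could mark the good stocks. Rewarding intensity might extend the life of degraded material.

I will first run fresh, trusted drug under identical conditions at least three times, to fix the direction and range of its ratios to vehicle. I cannot assume a decrease, since that behaviour is documented in only one line at a high dose.

If it does deplete LC3, each stored aliquot must lower both puncta and LC3-II into that range in viable cells. Chloroquine must cause accumulation by itself and prevent the depletion, and drug alone must abolish phospho-S6. Aliquots resembling vehicle then go into quarantine for retesting.

Even a partly degraded stock could pass at a saturating dose. I will therefore base the discard date on phospho-S6 dilution curves comparing each age with fresh material.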